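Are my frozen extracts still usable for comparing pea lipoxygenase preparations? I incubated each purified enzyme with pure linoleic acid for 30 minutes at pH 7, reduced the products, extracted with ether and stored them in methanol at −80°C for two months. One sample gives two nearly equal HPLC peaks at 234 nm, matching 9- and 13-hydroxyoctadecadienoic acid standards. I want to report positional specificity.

Yes, you can analyze them as usual. Methanol storage becomes a concern when an extract may contain a leukotriene A-type epoxide. The 15,16-epoxytriene from α-linolenic acid is apparently much longer-lived than leukotriene A4, with some surviving a half-hour neutral incubation and ether extraction. It then slowly reacts with methanol to give a 1:1 pair of 9-methoxy-16-hydroxy artifacts. The evidence for that comes from only one enzyme system, but triene bands near 260, 270 and 280 nm would justify caution.

Your substrate, however, is linoleic acid. With only two double bonds, it cannot give that epoxytriene. Your peaks are ordinary conjugated diene hydroxy acids, for which methanol is a suitable solvent. Their similar size is consistent with oxygenation at both positions.

Integrate the peaks at 234 nm, convert the areas to amounts with your standards, and report each isomer as a percentage of their sum. Use the normal enzyme-free blank, or chiral analysis, to assess autoxidation. You have no reason to change solvents or apply an adduct correction.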